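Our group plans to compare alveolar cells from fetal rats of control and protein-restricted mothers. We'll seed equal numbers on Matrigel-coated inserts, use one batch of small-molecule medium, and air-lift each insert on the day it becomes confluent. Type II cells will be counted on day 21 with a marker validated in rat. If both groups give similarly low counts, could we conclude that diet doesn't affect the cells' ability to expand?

Both groups would be moved into maturing conditions before you know whether expansion has finished. If the move restricts growth, cultures with different potential can end up equally sparse, so treating them alike doesn't protect a negative result.

In human fetal alveolar cultures, type II cells accumulate after the type I-like layer closes, possibly using it as a niche, and an immediate lift leaves fewer. Should rat cells share that behaviour, your schedule could hide a real effect of diet. Whether they do needs testing, as the human timings may not transfer.

The human cells do best with 7–14 days submerged to build the type II population, then 7–14 days in air to mature it. Use that as your starting point. For each diet, count type II cells in submerged inserts on days 3, 7, 14 and 21, per area and as a fraction of nuclei. If numbers keep rising after confluence, lift at the plateau, and compare with age-matched inserts lifted early or never. Judge the diet effect under the schedule that lets the population build.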